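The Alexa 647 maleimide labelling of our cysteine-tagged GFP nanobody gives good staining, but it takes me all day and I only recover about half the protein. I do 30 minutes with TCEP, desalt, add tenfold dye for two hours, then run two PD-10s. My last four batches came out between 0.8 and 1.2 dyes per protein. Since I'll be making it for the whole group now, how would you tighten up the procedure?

I'd replace the two PD-10s first, as they're the likeliest source of lost protein and time. Your labelling ratios are fine, so the chemistry needs only trimming.

1. Start at about 2 mg/mL or higher, in low-binding tubes, to limit surface losses.
2. Keep your 30 minute TCEP step, then spin desalt into PBS with 1 mM EDTA at pH 7.
3. Immediately add threefold dye from an anhydrous DMSO stock and leave for one hour at room temperature in the dark. Less dye makes cleanup easier.
4. Quench with 1 mM cysteine and use a 7 kDa cutoff spin desalting column within its recommended load volume.
5. Measure the labelling ratio and scan an unstained gel for fluorescence. Add a second spin only if there's free dye at the front.

That should take under three hours. Try one small batch against your current stain, measuring protein recovery at each step. If labelling falls below 0.8, use fivefold dye for two hours. If protein disappears during the reaction, look for a pellet and keep DMSO below 5%. For several milligrams, one Superdex 75 run is a better cleanup and also removes dimer.

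The biggest saving for the group is making one large batch. Titrate it once, freeze small aliquots at −80 °C, and keep a working tube in the fridge.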